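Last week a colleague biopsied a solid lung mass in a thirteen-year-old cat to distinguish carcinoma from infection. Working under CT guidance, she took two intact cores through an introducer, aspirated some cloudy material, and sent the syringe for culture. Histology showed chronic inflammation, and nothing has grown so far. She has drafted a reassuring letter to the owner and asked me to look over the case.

Hold the reassurance, because cores can miss carcinoma and nobody examined the aspirate for it. If you repeat the biopsy, aspirate through the introducer after coring, just before withdrawal. Keep a sterile portion for culture and put the rest in formalin for a cell block, even with intact cores. Malignancy in either counts. Blocks find fewer cancers than cores, but they find different ones, perhaps halving misses in people. That evidence is slim and may not apply to cats, so track how often the block alone makes your diagnosis.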